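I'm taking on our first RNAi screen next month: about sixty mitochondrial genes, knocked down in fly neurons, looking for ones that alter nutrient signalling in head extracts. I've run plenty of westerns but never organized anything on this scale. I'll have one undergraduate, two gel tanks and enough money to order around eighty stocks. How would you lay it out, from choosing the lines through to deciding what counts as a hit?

I'd screen one line per gene, reserving thirteen orders for second hairpins and seven for drivers and controls. Choose TRiP VALIUM20 lines at one landing site, filling gaps from VDRC, and cross to nSyb-GAL4 virgins at 25°C.

First, pilot your readout, such as phospho-AMPK over total, with driver-only flies, mCherry RNAi, two hairpins against unrelated genes and a positive control like AMPK knockdown. Driving any hairpin in neurons may raise head phospho-AMPK, so score against driven non-targeting controls matched to each library. Then run weekly batches of ten genes, with three independent crosses each, allowing about three months. Your undergraduate can collect virgins and snap-freeze five-day-old flies of one sex. Use ten heads per sample, with two driven control hairpins and a pooled reference on every gel.

Define candidates beforehand, for example a consistent 1.5-fold change from the non-targeting control, exceeding three standard deviations of the control hairpins. A hit should repeat against that baseline with an independent hairpin and show knockdown by qPCR. Confirm your best with mutants or tissue-specific CRISPR. Record lethal crosses and retry those using adult-only knockdown with GAL80ts.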